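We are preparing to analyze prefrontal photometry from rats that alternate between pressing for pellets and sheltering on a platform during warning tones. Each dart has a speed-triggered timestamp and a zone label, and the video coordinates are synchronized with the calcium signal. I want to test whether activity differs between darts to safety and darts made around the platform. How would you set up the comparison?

A dart detected by speed is often just the quickest slice of a longer run. Your platform category may therefore contain runs from the lever, and mixing those with local movements could blur a real neural difference.

Rebuild the categories before averaging any signal. For each dart, read the coordinates from one second before it starts until one second after it ends, and record which zones appear and in what order. Lever followed by platform counts as travel to safety. The reverse is a return to food. Paths touching only the platform, with or without neutral floor, are candidates for local movement. Keep lever-only and neither-zone paths separate.

Next, tabulate old labels against new ones and watch examples, especially those still marked platform-only. Flag windows containing a shock or another dart, since either can affect the signal.

Then compare calcium responses under both labelings, accounting for repeated events within rats. Keep the original boundaries for speed and duration. The one-second margin has had little validation, so see whether your conclusion survives margins of half a second and two seconds.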